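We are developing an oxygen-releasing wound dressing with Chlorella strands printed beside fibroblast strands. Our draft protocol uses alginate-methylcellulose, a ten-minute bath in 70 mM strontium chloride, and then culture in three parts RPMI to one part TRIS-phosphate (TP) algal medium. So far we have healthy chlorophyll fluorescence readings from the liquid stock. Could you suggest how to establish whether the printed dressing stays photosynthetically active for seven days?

Put each dressing under TP for five minutes as soon as the strontium is removed, before it touches your culture blend. Make that TP with 0.75 g/L sodium nitrate in place of ammonium chloride to protect the fibroblasts.

In printed Scenedesmus, this pause prevents a delayed death that can follow direct transfer into RPMI-based medium. Healthy stock readings cannot reveal that risk. Seconds of rinsing offer little protection, and plain buffer is an untested substitute. Whether Chlorella needs the same treatment is unknown, so build the check into your first print.

1. Prepare soaked dressings, directly transferred dressings and algal prints maintained in TP.
2. Incubate them together under red light, inspecting their color on days one, four and seven.
3. At each inspection, obtain Y(II) = (Fm′ − F)/Fm′, where F is the steady signal in light and Fm′ is the saturating-pulse peak.
4. Assess fibroblast survival with and without soaking.

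If soaked dressings lag early, measure dissolved oxygen before discarding them. Catching up with the TP controls may take most of the week.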